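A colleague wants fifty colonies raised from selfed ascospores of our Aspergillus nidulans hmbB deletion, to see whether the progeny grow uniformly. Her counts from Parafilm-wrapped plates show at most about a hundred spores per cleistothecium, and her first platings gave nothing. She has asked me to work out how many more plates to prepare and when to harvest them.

Scaling up wrapped plates would mostly buy me empty shells, and unwrapping alone would not help. I will use 40–45 mL of complete medium per 9 cm dish, unsealed in darkness at 37 °C, and pick the large cleistothecia at the colony rim. They fill over four to six weeks, but by six essentially no spores survive. At four weeks I expect under one live spore per thousand, so I will pool and plate at least 100,000. These estimates are tentative, so platings at two and four weeks will set our final plate number.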